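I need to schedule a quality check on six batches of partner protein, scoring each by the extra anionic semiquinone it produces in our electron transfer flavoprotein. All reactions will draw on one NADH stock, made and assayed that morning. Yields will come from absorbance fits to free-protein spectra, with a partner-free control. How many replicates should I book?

Variable NADH would be most people's concern, but one fresh, assayed stock covers it.

What bothers me is that every replicate shares an untested conversion. If that is wrong, each estimate shifts to compensate, and averaging preserves the shift. Scoring rat satiety as waiting time per gram has this flaw: it ignores food left from previous meals, and tends to overrate small meals however many are recorded.

My conversion assumes that bound and free radical look alike. If the bound form is fainter, good batches could fail with impressively small error bars.

So the replicate count must wait. A partner's binding can cut semiquinone absorbance even while it increases the amount formed. I'll book a pilot, mixing dithionite-prepared semiquinone with partner, without more reductant, to measure any departure from the dilution-corrected sum of their spectra. Alongside it, I'll freeze repeated endpoints with and without partner for calibrated electron paramagnetic resonance. The difference and scatter in those radical counts will set the number of replicates, and I'll score the batches the same way.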